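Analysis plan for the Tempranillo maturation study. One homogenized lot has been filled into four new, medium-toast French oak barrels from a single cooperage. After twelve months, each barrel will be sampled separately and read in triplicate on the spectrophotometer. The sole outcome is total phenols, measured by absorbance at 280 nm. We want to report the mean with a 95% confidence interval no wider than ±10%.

Variation between matched barrels depends on what is measured. Anthocyanins estimated by sulfite bleaching can have a coefficient of variation (CV) of 30–50% after a year, because polymerization leaves the assay's subtraction with a small remainder. That outcome can require dozens of barrels.

Our only outcome, total phenols, involves no such subtraction and should have a CV near 3%. We will therefore keep four barrels, expecting about ±5%. We will average each barrel's readings and report the overall mean ± 3.18 × s/√4, where s is the standard deviation of the barrel means.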